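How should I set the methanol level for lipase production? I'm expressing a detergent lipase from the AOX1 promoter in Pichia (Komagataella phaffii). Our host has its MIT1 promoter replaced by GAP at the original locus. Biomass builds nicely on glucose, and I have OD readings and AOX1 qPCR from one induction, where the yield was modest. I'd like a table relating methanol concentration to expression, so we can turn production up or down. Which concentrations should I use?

Most people would add more methanol and fit a curve, but your host is probably short of activator. Native MIT1 surges during induction, and one GAP copy cannot keep pace. Expect weaker AOX1 and DAS expression and slower growth. Extra copies can repair growth without repairing the concentration response, so **for your table, restore the native promoter.**

Evidence comes from limited batch work, so confirm this by running verified one-, two- and three-copy hosts beside a native-promoter complement.

Assay MIT1, AOX1, DAS and FLD1 before induction and hourly to four hours, since the first hour can flatter GAP. Scale everything to ACT1 and the complement on glucose. Then test 0, 0.01, 0.1 and 1% methanol for two to three hours. Native AOX1 should peak around 0.1%, though lipase yield needs its own measurement.

Track OD and formaldehyde for several days. Use supernatant and Nash reagent 1:1, 30 minutes at 30°C, and 410 nm readings against 0.04–0.2 mM standards. Formaldehyde that hangs around suggests imbalance. If you abandon tunability, take the fewest copies that grow and clear it like the complement.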